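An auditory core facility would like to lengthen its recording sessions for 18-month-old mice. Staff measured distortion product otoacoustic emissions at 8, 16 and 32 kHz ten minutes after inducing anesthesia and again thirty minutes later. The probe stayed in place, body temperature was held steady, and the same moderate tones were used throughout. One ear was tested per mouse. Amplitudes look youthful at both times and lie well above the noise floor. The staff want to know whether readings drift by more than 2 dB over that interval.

The analysis follows from how a reading arises. Two tones drive outer hair cells, whose nonlinear response generates a distortion product that travels back to the microphone. Its level depends on which cells are present, how well they work, and how sound passes through the middle ear.

Many combinations of these factors can give the same level. This is why steady emissions across a lifetime cannot establish cell survival. An old mouse can sound nearly young with half or more of its apical outer hair cells missing, and finding that out requires counting them.

These readings, though, are thirty minutes apart, with no damaging exposure between them. Any age-related loss is the same at both times, and the question concerns amplitude alone. The usual paired comparison therefore applies.

1. At one frequency, write the first reading as A1 = B + e1. Here B is that ear's baseline in decibels, including any effect of missing cells, and e1 is measurement error.
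2. Write the second reading as A2 = B + D + e2, where D is the drift during anesthesia.
3. Subtract to obtain d = A2 − A1 = D + e2 − e1. The baseline cancels, so the number of cells never needs to be known.
4. Average d across the n mice. If the errors have a mean of zero, this estimates mean drift.
5. Calculate the standard deviation s of the differences. The 95% confidence interval is mean d ± t × s / √n, where t is the two-sided critical value for n − 1 degrees of freedom.
6. Repeat at each frequency, and check whether every interval lies between −2 and +2 dB.

If they all do, the facility can conclude that average drift is within its tolerance under these conditions. No cochleae need to be collected to support that conclusion.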